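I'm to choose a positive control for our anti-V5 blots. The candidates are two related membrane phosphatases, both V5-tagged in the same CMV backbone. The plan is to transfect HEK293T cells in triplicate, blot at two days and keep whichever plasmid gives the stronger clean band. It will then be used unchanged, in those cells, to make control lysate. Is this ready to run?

I'd be ranking different things under a single condition, and such rankings reward a lucky fit to that condition. A backbone can throttle one coding sequence while barely hindering its relative, possibly through the 5′ untranslated region. My loser might do just as well as my winner in another vector, and I'd have to try one before calling it a poorly expressed protein.

But would that change my choice? I'm selecting a finished plasmid for use in exactly the conditions of the test. If its advantage comes from the backbone, that advantage will be there whenever we make lysate.

So I'll run it as written, with no recloning. I'll load equal protein, keep the plasmid with the stronger clean band, and record it under its full construct name.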